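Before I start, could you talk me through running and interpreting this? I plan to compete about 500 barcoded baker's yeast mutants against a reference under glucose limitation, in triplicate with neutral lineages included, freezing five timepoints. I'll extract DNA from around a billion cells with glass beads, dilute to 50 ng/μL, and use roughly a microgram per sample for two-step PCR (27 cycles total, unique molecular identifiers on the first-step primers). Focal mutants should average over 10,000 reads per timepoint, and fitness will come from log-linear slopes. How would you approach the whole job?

I'd first ask what the handling does besides its job. Freezing kills some cells, but their barcodes survive if I extract without regrowth. Glass beads shear DNA and can bind it in chaotropic salts, but neither should favour particular short barcodes. Tube adsorption is negligible at 50 ng/μL. Bead lysis also releases RNA, which inflates absorbance, so I'd use RNase and fluorometry, and wash away phenol or ethanol that could inhibit PCR.

Could template become limiting? A microgram is roughly 75 million haploid genomes. Even with 90% reference, that leaves about 15,000 copies per mutant, so losses would have to be severe to matter much.

Leftover first-step primers could attach new molecular identifiers to existing copies. I'd limit tagging to two or three cycles and clean up before the remainder, which largely removes that risk.

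I'd go ahead as planned. I'd keep transfers large and glucose limitation consistent, record generations, and count deduplicated barcodes. For each replicate, I'd regress the natural log of each mutant's count relative to the pooled neutral lineages against generations, downweighting sparse counts. Neutral normalisation removes changes in population mean fitness. The slope is relative fitness per generation, and scatter among neutrals and replicates shows the smallest credible effect.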